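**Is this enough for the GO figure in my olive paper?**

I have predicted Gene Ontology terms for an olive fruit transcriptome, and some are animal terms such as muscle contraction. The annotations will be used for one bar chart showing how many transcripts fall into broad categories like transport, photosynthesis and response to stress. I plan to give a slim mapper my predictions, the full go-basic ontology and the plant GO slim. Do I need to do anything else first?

Your plan is fine. Extra work is needed when someone wants detailed, plant-appropriate labels and gets them by deleting non-plant terms with all their descendants. Some curated plant terms lie under or regulate those terms, so they vanish too. In that situation, you would assemble an allowed set upward from experimental annotations across green plants, review the conflicts, and move other predictions to their closest allowed ancestors.

You only need broad categories, and you are mapping through the whole ontology. No branch gets cut, and the extra detail of a custom set would disappear in your chart anyway.

Run the mapper using "is a" and "part of" links, and count each transcript once per slim category. Report the ontology and slim versions, along with how many transcripts had no category. In the caption, say that the annotations are predicted and that one transcript can contribute to several bars. An animal label will either roll up to a general category or fail to map, which is acceptable for this overview.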